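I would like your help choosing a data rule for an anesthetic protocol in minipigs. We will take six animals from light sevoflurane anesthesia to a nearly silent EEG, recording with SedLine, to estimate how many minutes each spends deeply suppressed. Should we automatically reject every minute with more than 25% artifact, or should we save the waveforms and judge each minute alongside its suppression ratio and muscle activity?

Take the second option. In healthy beagles, SedLine can flag heavily suppressed EEG as artifact while the muscles are quiet. Whether your minipigs will show this needs checking, because if they do, automatic rejection would erase the very minutes you want to count.

1. Save the raw EEG with synchronized suppression ratio, muscle activity and artifact readings, and log every electrode adjustment.
2. In each pig, mark flat and continuous passages during which muscle activity is low and nobody touches the electrodes.
3. Compare their artifact readings. A repeated rise during flat EEG, with a fall when activity resumes, means that the cutoff would remove deep periods. High readings in both call for a search for electrode faults or interference. Low readings in both mean that suppression is not being flagged.
4. Review the unflagged minutes too, since heavy suppression can occur with little artifact.

Reject confirmed electrode faults, along with movement that shows high muscle activity and an unsuppressed trace. Count a minute as deeply suppressed when the waveform, suppression ratio and quiet muscles agree.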